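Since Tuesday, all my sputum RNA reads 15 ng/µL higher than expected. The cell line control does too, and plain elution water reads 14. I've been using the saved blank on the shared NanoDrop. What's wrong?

The saved blank is almost certainly the problem. Water should read within about 2 ng/µL of zero, and the same offset in water, control and sputum points to the measurement. The stored blank may have been replaced on Tuesday or may no longer match the instrument's condition. Your RNA is probably fine.

This should take about five minutes to sort out:

1. Clean both pedestals. Put 2 to 3 µL of deionised water on the lower one, lower the arm for a couple of minutes, then wipe both with a dry lint-free tissue. Dried residue can cause a similar offset.
2. Select the RNA setting and make a new blank with 2 µL of freshly opened nuclease-free water.
3. Wipe, then measure another drop of that water as a sample. It should read near zero with a flat spectrum.
4. Measure your elution water and the cell line control. If they now read near zero and the usual value, you've fixed it.

If fresh water reads zero but your elution water still reads 14, the elution water contains something that absorbs, which would also raise every sample eluted in it. Replace it and look at its spectrum. A peak at 260 nm suggests nucleic acid, so test it alongside your no-template controls before trusting those extracts. A strong rise towards 230 nm suggests carryover of something like guanidine.

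If even fresh water won't hold zero, check that the drop forms a proper column, recondition the pedestals and ask whoever looks after the instrument to run its performance check. Use a Qubit or another NanoDrop meanwhile.

Remeasure everything since Tuesday, because subtracting 14 gives only a rough concentration and won't correct the purity ratios. Any reactions set up from those readings received less RNA than intended, especially from dilute samples: a reading of 30 was really about 16. Normalised qPCR may still be fine, but repeat any with weak signals, and blank afresh each session.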